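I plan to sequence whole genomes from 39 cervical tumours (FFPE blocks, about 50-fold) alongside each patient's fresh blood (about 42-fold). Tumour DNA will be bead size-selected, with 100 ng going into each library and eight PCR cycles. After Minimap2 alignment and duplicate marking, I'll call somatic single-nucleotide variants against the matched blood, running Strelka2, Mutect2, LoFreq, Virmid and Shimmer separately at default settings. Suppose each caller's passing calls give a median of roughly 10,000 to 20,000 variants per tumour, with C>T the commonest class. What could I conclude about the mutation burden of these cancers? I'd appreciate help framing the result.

Over roughly 3,000 callable megabases, 10,000 to 20,000 calls correspond to about 3 to 7 per megabase. That is believable for cervical cancer, where APOBEC activity and ageing both produce C>T changes. However, fixation and storage also produce C>T changes through cytosine deamination, so neither the total nor the dominant class shows that the calls are real.

The question is whether damage could contribute thousands of passing calls. That takes only about one false call per megabase. No uracil-removal step is described, and only part of the 100 ng input will be amplifiable, so a few damaged molecules can supply an appreciable allele fraction at 50-fold coverage. Fresh blood lacks these lesions, making them look somatic. Duplicate marking removes PCR copies but leaves independent lesions, while size selection does not repair bases. Default filters offer incomplete protection, and Mutect2's orientation-bias model must be run explicitly. A substantial artefactual share is therefore likely, varying between blocks.

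Similar totals from five callers offer limited reassurance, because they may represent different sites and all derive from the same damaged library. Uneven coverage and low tumour purity will also hide some true mutations, so the totals are not strict upper bounds.

The result should be framed as "a median of 10,000 to 20,000 candidate somatic SNVs per FFPE tumour, before artefact correction". It probably overstates the burden by an amount these totals cannot reveal. A defensible estimate needs orientation-bias filtering, support from several callers and a denominator of adequately covered bases. Low allele fractions and counts rising with block age would suggest damage, whereas C>T together with C>G at TCA and TCT would support APOBEC activity. Sequencing matched frozen tissue from a subset, or independent uracil-glycosylase-treated libraries if none exists, would help calibrate the remaining error.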